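Lactobacilli built to catch non-infectious virus particles by their envelope protein can look like poor catchers once the blank is subtracted. That reading is hasty. The blank, particles lacking the protein, can stick nonspecifically more than the test particles do, probably through sugars. Removing the part that interests you need not make something inert.

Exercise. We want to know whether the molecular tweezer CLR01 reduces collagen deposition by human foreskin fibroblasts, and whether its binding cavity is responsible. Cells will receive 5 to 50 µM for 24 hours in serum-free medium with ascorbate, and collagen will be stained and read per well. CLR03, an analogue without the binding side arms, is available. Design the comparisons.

Solution. Like the stripped particle, CLR03 lacks one function but may have others, and a control that moves the readout as the treatment does conceals part of the effect. Here anything that harms cells could lower collagen, making inhibition look weak or nonspecific.

Limited evidence shows that CLR03 does reduce viability under these conditions above 16.7 µM, by the metabolic MTT assay, while CLR01 does not up to 50 µM. Titrate both with MTT and nuclear counts, and give each its own ceiling, such as the highest dose retaining 90% of vehicle viability. Test specificity at equal doses that both pass, such as 5 and 15 µM. Compare 25 and 50 µM CLR01 with vehicle, measuring viability alongside.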